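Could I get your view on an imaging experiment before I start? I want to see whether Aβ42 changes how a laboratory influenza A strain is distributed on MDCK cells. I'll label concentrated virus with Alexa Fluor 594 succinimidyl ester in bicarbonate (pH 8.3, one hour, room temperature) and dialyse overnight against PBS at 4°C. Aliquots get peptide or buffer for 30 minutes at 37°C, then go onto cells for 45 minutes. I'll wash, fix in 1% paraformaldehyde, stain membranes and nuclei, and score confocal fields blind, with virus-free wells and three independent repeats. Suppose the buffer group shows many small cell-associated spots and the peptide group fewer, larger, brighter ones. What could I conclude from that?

The first consideration is whether labelled virus still attaches normally. Succinimidyl esters modify lysines, including those on haemagglutinin, so heavy labelling could weaken receptor binding. However, each virion carries hundreds of haemagglutinin trimers and binds multivalently, and pH 8.3 followed by cold dialysis is mild handling. Damage would have to be extensive to abolish attachment, and many cell-associated spots in the buffer group argue against that. Both groups also share one labelled stock, so modest impairment would not itself create the difference. Comparing haemagglutination titres before and after labelling would be sufficient reassurance.

A second possibility is that the bright spots are Aβ42 deposits carrying free dye or labelled contaminating protein, which virus-free wells would not reveal. Dialysis should remove most free dye, and Alexa Fluor 594 is fairly hydrophilic, so dye alone is unlikely to account for large, bright objects. Labelled contaminants matter mainly if the virus preparation is crude. Staining for a viral antigen would confirm what the spots contain.

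The pattern itself has a simple physical explanation. Gathering individually labelled virions into clumps reduces the number of resolvable objects while increasing their size and brightness. Aβ42 readily self-associates, and the pre-incubation gives it an opportunity to link particles before they meet the cells.

With identical imaging settings, the result would support the conclusion that Aβ42 redistributes cell-associated virus into fewer, larger clusters, most likely by aggregating virions. Fewer spots would not by themselves mean less bound virus, which requires integrated fluorescence per cell, nor would they establish reduced entry or infectivity. Imaging the same mixtures without cells would show whether the clusters form in solution.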